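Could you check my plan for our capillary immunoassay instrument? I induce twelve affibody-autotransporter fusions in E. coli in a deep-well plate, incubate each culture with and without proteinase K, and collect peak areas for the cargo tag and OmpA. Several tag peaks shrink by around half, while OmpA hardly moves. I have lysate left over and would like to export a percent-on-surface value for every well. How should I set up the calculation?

Most people would export the tag loss, trusting steady OmpA to mean intact cells. However, a burdensome fusion can let protease into the periplasm, removing nearly half of a soluble protein while sparing roughly nine-tenths of OmpA. Your peaks could therefore halve without any display, whichever instrument reads them.

Rerun each lysate pair for soluble periplasmic SurA, since damage varies by construct. Divide treated by untreated area for both tag and SurA. Advance wells where the tag ratio is clearly lower across replicates, and confirm those by staining unpermeabilized cells. Label matching ratios "exposure not demonstrated."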